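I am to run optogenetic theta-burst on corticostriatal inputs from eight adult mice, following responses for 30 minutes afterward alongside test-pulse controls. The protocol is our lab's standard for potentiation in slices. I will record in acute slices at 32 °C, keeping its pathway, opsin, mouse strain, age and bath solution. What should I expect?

I am taking my prediction from an existing recipe, and a recipe's effect can vanish when the preparation changes. Slice plasticity protocols have a mixed record across labs in awake animals, so anyone making that move should test them first. In the awake mouse orbitofrontal–dorsomedial striatal pathway, theta-burst and 5 Hz can do essentially nothing, while minutes of 60 Hz strongly depress responses.

But a failure to transfer needs a transfer, and I am making none. These are slices, with the same synapses, opsin and bath for which the protocol was established. I expect potentiation relative to the controls, and I will run the standard theta-burst as written, without screening alternatives.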